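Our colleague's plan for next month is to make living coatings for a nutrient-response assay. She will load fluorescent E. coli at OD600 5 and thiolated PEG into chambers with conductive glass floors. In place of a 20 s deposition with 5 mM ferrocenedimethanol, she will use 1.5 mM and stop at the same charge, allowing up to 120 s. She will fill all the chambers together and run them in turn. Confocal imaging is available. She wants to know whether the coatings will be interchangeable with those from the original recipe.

Charge records oxidation at the electrode, and around live E. coli it can accumulate with very little growth of cell-laden gel. In runs of up to two minutes, 0.5–2 mM ferrocenedimethanol traps few cells, while 5 mM traps them well. She should therefore expect her coatings to hold far fewer bacteria than the original ones.

The bacteria may turn oxidized mediator back into its reduced form, or they may obstruct crosslinking directly. The cause remains open, and she can choose a recipe without resolving it.

First, she should make a reference mixture with her own cells, 5 mM mediator and 50 mg/mL 4-arm thiolated PEG in pH 7.4 phosphate buffer. The test mixture should differ only in containing 1.5 mM. In both, 0.1% of the PEG should carry a fluorescent label distinct from the cells, so that empty gel is visible.

Second, she should stagger the loading so that every chamber waits equally long. Filling them together gives the later ones more settling time, and half an hour can multiply the cell signal severalfold or more without much change in thickness.

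Third, she should deposit the reference on indium tin oxide at +0.8 V, note its charge, and take the test mixture to that same charge.

Fourth, she should rinse both coatings and compare their thickness and trapped-cell signal in confocal stacks. This is the comparison that answers her question.

If the dilute coating is poor, lowering the density as far as OD600 1 will not save it, and neither higher voltage nor much longer deposition can be relied on. Time becomes useful for adjusting thickness once there is enough mediator, with about 60 µm expected after a minute at 5 mM.

She should make the assay coatings at 5 mM unless a lower concentration matches the reference in both thickness and trapped cells.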